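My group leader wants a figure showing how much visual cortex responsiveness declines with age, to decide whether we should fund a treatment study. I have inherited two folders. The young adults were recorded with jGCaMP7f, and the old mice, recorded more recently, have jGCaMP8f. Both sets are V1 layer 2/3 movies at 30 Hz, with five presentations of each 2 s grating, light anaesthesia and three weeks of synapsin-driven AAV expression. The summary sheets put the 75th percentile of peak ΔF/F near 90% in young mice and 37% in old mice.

Before calling this ageing, I need to know what a young mouse would score with the old animals' indicator. For this stimulus and frame rate, jGCaMP8f peaks are roughly 0.4 times those of jGCaMP7f. That predicts 90% × 0.4 = 36%, almost exactly what the old mice show. The apparent decline of about 60% could come entirely from the change of sensor.

It would be easy to argue that jGCaMP8f is more sensitive to single spikes, so the true decline must be larger still. But these are responses to sustained stimulation. Its rapid decay and greater linearity probably reduce summation, and frames spaced 33 ms apart miss short-lived peaks.

I will start by reprocessing both folders together. After subtracting 0.7 times the neuropil, I will compute (F − F0)/F0 against the mean of the 0.7 s before onset and extract each cell's preferred-stimulus peak, using all five trials. In both groups I will select cells with an evoked increase by one-way ANOVA at P < 0.01. A shared ΔF/F floor would remove more jGCaMP8f cells and create a second false sign of ageing. Any decay analysis will also require trial-averaged peaks four standard deviations above baseline. Then I will repeat the conversion with the updated young benchmark.

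That calculation cannot establish that ageing has no effect. The factor is approximate, rests on little evidence and gives no normal range. The essential addition is a group of healthy young jGCaMP8f mice under the identical protocol. I will compare their per-animal amplitudes and responsive fractions directly with those of the old mice.

During those sessions, I will also scan a small field at about 120 Hz and compare peaks after retaining every fourth frame, handling blanks alike to allow for noise. This estimates only the loss due to sampling.

For now, I will report that these folders do not demonstrate an age-related decline, and recommend recording the young controls before funding treatment.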